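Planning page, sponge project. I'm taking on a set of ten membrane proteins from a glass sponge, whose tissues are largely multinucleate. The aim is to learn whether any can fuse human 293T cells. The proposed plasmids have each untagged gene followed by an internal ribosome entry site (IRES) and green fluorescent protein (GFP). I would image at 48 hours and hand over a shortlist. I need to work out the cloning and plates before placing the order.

Before striking off any gene, I must run it alone and untagged beside its IRES construct, at both 18 and 48 hours. Clear positives from the first screen can go straight on the shortlist.

My reason comes from rotavirus. Two species I NSP1-1 proteins fuse 293T cells weakly at 18 hours when expressed alone, but from IRES-GFP they give no detectable fusion at about 48 hours, even with green cells. I can't say that sponge proteins will do the same. If they do, a single late image would cost me real candidates, and the glow would reassure me falsely, since it shows only that the plasmid entered and was transcribed.

For the negatives, then, I'll do the following.

1. I'll make a gene-only version in the identical backbone. I won't add tags yet, even to see expression. C-terminal FLAG makes those two rotavirus proteins undetectable or mislocalized in 293T cells, and I don't want another variable.

2. I'll seed about 2 × 10^5 cells per well in 24-well plates and give each well 0.1 µg DNA with LyoVec. Each format gets an early well and a late well, so I can separate construct from timing.

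3. I'll include empty vector, a GFP plasmid and a known fusion protein at both times.

4. I'll stain nuclei and F-actin and look for several nuclei within one cell boundary.

I'll read the known protein first. If it hasn't fused cells, I have no usable negatives and must fix the assay or switch lines. If just one format fuses at matched times, the gene is active and I'll work in that format. If time makes the difference, I'll score when fusion is visible. If all four wells fuse, the reporter stays. If none does despite good controls, I'll try monkey Cos7 cells and check protein expression.

I'll order the inserts with ends that fit both versions of the vector.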